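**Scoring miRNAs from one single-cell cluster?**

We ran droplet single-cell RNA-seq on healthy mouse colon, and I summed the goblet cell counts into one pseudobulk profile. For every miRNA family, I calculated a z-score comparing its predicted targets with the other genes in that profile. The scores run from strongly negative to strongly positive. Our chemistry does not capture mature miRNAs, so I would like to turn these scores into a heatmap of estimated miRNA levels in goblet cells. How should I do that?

First, give the positive scores and the near-zero scores the same color, labeled "no detected repression". Clearly negative scores suggest abundant miRNAs, but a positive score does not mark a miRNA as scarcer than a score of zero does.

Your pseudobulk is still a single profile in which different genes are compared. Many families near zero are probably too scarce to have a measurable effect already, leaving little repression to lose. Positive sets also tend to have longer, GC-poorer 3′UTRs, so gene properties may be behind their scores, though this is not proven.

To decide which families deserve a different color:

1. Retain genes reliably detected in the cluster, or those above the median if you have no detection calls.
2. Take conserved seed-match targets, for example from TargetScan.
3. Merge miRNAs sharing a seed, and require more than 50 expressed targets per family.
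4. Change your background to all expressed predicted targets.
5. Run one-sided Wilcoxon rank sum and Welch tests for lower log expression.
6. For each family, divide the count of targets below the background median by the count above it, and rank these ratios.
7. Highlight families backed by at least two of the three methods, using p < 0.1 for the tests and a similarly sized list of top ratios.

Then rerun with random target sets and goblet cells from an independent sample. Plot 3′UTR length and GC content for the lowered, unshifted and raised sets. If you can assay miRNAs in sorted cells, compare each shifted group with the unshifted one separately, because the lowered group alone can produce an overall correlation. Showing actual repression takes an inhibitor that selectively erases the signature relative to controls.

Say in the legend that this is a permissive screen. It misses some abundant miRNAs, flags some scarce ones, cannot resolve family members and is blind to purely translational effects.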